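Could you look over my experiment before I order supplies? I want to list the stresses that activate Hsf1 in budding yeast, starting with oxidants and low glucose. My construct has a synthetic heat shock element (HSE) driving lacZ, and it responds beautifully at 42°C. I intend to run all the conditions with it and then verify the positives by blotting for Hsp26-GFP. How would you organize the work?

Screening and then confirming is customary, but here it could eliminate two real responses. Starvation may fail your lacZ screen, and peroxide may fail your Hsp26 confirmation, although heat induces both reporters.

Make HSE-lacZ, Hsp26-GFP and Btn2-GFP strains first. Reports of their blind spots conflict, so try each against every stress yourself, at OD600 0.2-0.8, varying dose and duration. Divide treated by matched mock signals, and assign each stress whichever reporters respond reproducibly. One responder is enough for a candidate. Verify it by mutating that promoter's HSEs and looking for lost induction.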